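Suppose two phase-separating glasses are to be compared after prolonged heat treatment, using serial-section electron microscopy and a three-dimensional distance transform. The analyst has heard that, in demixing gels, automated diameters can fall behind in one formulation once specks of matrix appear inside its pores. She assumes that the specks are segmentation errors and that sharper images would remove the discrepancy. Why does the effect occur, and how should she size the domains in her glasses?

A distance transform records how far each voxel lies from the nearest boundary, whether that boundary surrounds the domain or lies within it. For an empty sphere of diameter D, twice the largest distance is D. Add a central inclusion of diameter d, and the result becomes (D − d)/2. A 10 µm domain containing a 1 µm inclusion thus reads as 4.5 µm. Sharper images cannot repair this, because the inclusion is real matrix and has been classified correctly.

That much follows from geometry. In highly functionalized gelatin methacryloyl blended with modified poly(vinyl alcohol), droplets become trapped late in separation, and automated diameters fall below manual ones and below those of a less functionalized blend. The droplets probably account for the entire gap between the blends, although manual measurement, by reading larger, might conceal some true difference. Whether a particular glass is affected must be settled by inspection.

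1. Examine the coarsest volumes of both glasses for matrix islands inside domains. Trace each through consecutive sections, since a connected strut can appear isolated in any one image. If no islands exist, retain the automated diameters.

2. Where islands occur, measure the affected domains manually between their outer walls, disregarding the inclusions. Measure inclusion-free volumes too, as a control. Manual values may be more scattered and should be identified as estimates.

3. To retain automation, try reassigning every island fully enclosed in three dimensions to the domain phase, working on a duplicate mask. Repeat the transform in the same way for both glasses and all treatments.

4. Test the new diameters against the manual ones. Inclusions cut by a face of the volume are not enclosed and will survive the operation.

5. Compute phase fractions from the unaltered mask.

The analyst should therefore search her volumes for inclusions before seeking sharper images, and remeasure any affected domains before deciding which glass is finer.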